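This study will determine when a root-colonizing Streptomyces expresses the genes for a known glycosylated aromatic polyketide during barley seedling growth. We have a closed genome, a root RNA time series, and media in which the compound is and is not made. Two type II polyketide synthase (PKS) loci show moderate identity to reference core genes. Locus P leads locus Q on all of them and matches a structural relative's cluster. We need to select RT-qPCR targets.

Target selection will precede the time series, because primers for the wrong locus would measure another pathway. P's advantages mainly indicate ancestry. Q could be the producer despite uniformly lower scores and no match to the relative.

First, we will search the genome by tblastn with characterized enzymes for the compound's sugar, judging hits by completeness, shared location and proximity to a glycosyltransferase.

Second, we will apply our principal decision rule. A locus containing those genes and a complete minimal PKS will provisionally be credited with the entire compound. If Q qualifies, both the backbone and sugar assays will target Q. We will consider a contribution from P only if Q lacks a necessary function or experiments require it. Without distinguishing evidence, the origin will be reported as unresolved.

Third, since this rule has had mixed success elsewhere, we will validate it locally. We will measure both loci in producing and nonproducing media, then disrupt the favored chain length factor. Root data will be interpreted once product loss and restoration by complementation are confirmed.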